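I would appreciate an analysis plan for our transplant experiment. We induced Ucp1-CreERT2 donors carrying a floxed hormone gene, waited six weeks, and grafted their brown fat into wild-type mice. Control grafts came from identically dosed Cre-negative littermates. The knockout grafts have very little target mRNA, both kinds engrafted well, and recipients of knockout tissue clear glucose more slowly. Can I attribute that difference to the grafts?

Yes, the ordinary comparison works. Extra sites matter when the phenotyped animal carries Ucp1-CreERT2, which can recombine in scattered choroid plexus cells despite unchanged mRNA in other organs and brain regions. That situation calls for naming the plexus and imaging a reporter cross before selecting PCR tissues.

Your recipients are wild type, so their brains contain neither Cre nor a floxed allele. Compare the glucose curves between graft groups, accounting for repeated measurements and any shared donors. Present graft mRNA and engraftment alongside them, and attribute the difference to the transplanted tissue.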